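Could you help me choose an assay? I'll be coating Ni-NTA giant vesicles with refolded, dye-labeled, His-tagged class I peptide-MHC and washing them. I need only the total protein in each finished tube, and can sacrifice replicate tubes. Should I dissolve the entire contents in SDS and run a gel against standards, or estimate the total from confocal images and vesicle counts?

With a mobile protein on membranes that can touch, I first ask whether it will stay evenly spread. Surface crowding probably helps weak attractions cooperate, drawing molecules into junctions. Your kind of class I preparation can do that without a receptor, and the resulting patches can pass for specific binding.

It may well happen in your tubes. However, it could mislead you only if your answer depended on where the protein sat, and you want the sum. Moving molecules into a patch leaves their number unchanged, and SDS will dissolve patches along with everything else.

Use the gel. Dissolve each whole sample in its own tube, run it beside a dilution series of the same labeled stock, and read the amount within the linear range.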